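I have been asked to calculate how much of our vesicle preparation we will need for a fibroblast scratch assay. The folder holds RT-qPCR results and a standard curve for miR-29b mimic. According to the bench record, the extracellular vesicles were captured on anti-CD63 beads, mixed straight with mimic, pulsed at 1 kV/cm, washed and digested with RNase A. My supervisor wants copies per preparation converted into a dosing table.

These counts arise from mimic inside vesicles plus mimic clinging to beads, which partly survives cleanup. Doses based on them could be badly overstated, and even the pulse's effect could be hidden.

I need a rerun. I'll give the vesicle-coated beads 5 minutes in 25 µg/mL poly(A) carrier RNA before any mimic goes in. Then I'll try 0, 1 and 3 kV/cm, since our usual field may underload. Those settings have narrow support, so I'll verify that blocking reduces the unpulsed counts. The table must also wait for elution and delivery tests.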